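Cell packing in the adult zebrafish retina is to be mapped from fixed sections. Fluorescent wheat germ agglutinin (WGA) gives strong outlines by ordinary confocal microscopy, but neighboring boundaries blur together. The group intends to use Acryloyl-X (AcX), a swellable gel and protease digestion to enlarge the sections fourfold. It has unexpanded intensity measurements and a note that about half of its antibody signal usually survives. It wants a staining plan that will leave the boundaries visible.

Begin with what a detector records. Mean intensity is proportional to the number of working fluorophores per unit volume. Processing keeps a fraction R of them, while expansion by E along each axis multiplies the volume by E³. Hence,

I(after) = I(before) × R/E³.

At E = 4, geometry contributes 1/64, and an estimate based on geometry alone is too high by 1/R.

Next, consider what determines R. A protein fragment stays if it is tied to the polymer, and AcX makes those ties at amines. Antibodies offer many lysines, whereas WGA offers few. The antibody figure therefore does not carry over, and a strong initial stain says nothing about attachment.

It follows that the pattern should be passed to something that joins the polymer independently. Streptavidin bearing acrylamide groups does this, provided it is in place before the gel forms. It can then capture dye afterward, which also spares the dye from polymerization damage. That reasoning fixes the order below, although the amounts are only suggestions.

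1. Mildly permeabilize the retina, incubate with 5–20 µg/mL biotinylated WGA at least overnight, and wash well.
2. Bind 10–20 µg/mL acrylamide-modified streptavidin overnight and wash. Exclude free biotin, which would occupy the readout sites.
3. Treat with AcX, polymerize and digest.
4. Remove the protease, give the gel about 1 µM biotin-coupled fluorophore overnight, wash and expand.

The approach has worked in mouse brain, but findings across labs are mixed and the loss is documented only qualitatively. Test it in retina alongside a no-WGA section for background and a directly labeled section. For the latter, R is the background-subtracted integrated signal after expansion divided by that before, using the same anatomical volume and settings.

Choose exposures from the expanded gels, allowing for somewhat sparser labeling. A dim interior calls for thinner sections or longer incubations. Uniform dimness calls for trying a shorter digestion.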